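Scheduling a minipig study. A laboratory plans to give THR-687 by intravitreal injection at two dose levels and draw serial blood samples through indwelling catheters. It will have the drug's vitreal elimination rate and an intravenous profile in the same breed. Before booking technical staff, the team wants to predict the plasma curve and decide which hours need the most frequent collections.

Book overnight cover. In minipigs, as in rabbits, THR-687 enters plasma promptly but reaches a broad maximum at roughly 12–24 hours, despite being cleared rapidly. A model connecting vitreous directly to blood puts that maximum near two hours and would assign the staff to the wrong shift.

Place one transit compartment between the two:

dA/dt = −k1·A

dB/dt = k1·A − k2·B

The vitreal amount A begins at the total injected dose, the transit amount B begins at zero, and k2·B supplies the central compartment.

Peak timing is not uniform across laboratories or drugs, so measure it locally. Simulate the curve with and without transit, then run a pilot at one dose, bleeding frequently from the first hour through three vitreal half-lives and occasionally out to six. Hold k1 at its vitreal value and the systemic rates at their intravenous values, and estimate k2. When both dose levels are available, fit a single k2 to them together.

The shape will be much improved, though the fitted maximum runs somewhat early. Center the busiest collection period on the pilot's measured peak, with samples on both sides.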